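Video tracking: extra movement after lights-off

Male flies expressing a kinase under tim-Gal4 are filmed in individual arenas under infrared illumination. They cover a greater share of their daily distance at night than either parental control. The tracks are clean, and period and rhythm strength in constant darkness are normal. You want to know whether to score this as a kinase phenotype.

Possible cause: Expressing even an irrelevant protein with tim-Gal4 can redistribute activity while leaving free-running rhythms intact. Parental controls lack a driven protein and cannot expose this, whichever instrument you use.

Action: Film matched tim-Gal4 crosses to UAS-lacZ and UAS-luciferase alongside the kinase flies and all parental controls. Score each fly as (D − N)/(D + N), using mean day and night distance. Call the phenotype specific only if the kinase differs consistently from both unrelated proteins and its parental controls. If those proteins reproduce it, you have no evidence of specificity. Until they are tested, mark specificity as unresolved.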